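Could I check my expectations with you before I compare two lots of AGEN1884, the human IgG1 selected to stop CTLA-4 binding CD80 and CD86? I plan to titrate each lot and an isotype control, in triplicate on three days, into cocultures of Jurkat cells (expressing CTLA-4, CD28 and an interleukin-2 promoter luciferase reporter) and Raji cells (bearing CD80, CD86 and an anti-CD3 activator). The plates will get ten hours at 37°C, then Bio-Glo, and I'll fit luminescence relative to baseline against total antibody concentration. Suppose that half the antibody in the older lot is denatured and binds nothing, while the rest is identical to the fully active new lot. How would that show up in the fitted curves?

The obvious expectation is a twofold shift to the right. At any nominal concentration, the older lot supplies half as much working antibody, so you need twice as much to achieve the same CTLA-4 blockade and the same recovery of CD28 signalling. The denatured half binds nothing, so it cannot compete or cap the response.

What could upset that? I did wonder about CD28, which shares the ligand-binding MYPPPY motif with CTLA-4. An antibody that bound both could stimulate or block CD28 and change the reporter signal directly. But the proteins are only about 31% identical, and an antibody's footprint usually extends well beyond six residues, so appreciable cross-binding is unlikely. More decisively, to distort your comparison it would have to differ between the active molecules in the two lots, and those are identical. Any CD28 effect would be halved in dose along with the CTLA-4 effect. The older lot at 2 µg/ml would still behave like the new lot at 1 µg/ml, whatever contributes to the signal.

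So the simple expectation holds. On a logarithmic concentration axis, you should see parallel curves with the same baseline, Hill slope and upper plateau, with the older lot displaced by about 0.3 log units. The isotype control should stay near baseline. Carry the titration high enough for both lots to level off, since a truncated curve would make the older lot appear to have a lower maximum. Run the lots on the same plate, confirm parallelism, fit shared plateaus and slope, and combine the three daily EC50 ratios as a geometric mean. Within assay error, the older lot will have twice the EC50, giving a relative potency of 50%.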